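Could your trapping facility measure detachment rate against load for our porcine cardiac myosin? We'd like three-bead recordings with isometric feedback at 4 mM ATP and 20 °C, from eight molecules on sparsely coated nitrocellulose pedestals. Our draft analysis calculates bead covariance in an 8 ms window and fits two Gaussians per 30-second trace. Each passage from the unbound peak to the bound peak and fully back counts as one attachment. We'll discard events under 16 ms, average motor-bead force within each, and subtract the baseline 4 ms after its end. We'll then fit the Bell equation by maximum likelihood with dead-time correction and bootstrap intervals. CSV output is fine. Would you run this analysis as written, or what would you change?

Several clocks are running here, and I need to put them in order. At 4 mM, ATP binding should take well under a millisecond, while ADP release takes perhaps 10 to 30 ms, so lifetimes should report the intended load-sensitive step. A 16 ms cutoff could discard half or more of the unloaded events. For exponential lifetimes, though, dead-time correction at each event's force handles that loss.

When myosin really lets go, two things happen: the beads resume moving together, and motor-bead force relaxes to baseline. The draft watches only the first. Could it occur without the second? Anything that shifts both beads together raises covariance, even with myosin bound. I couldn't calculate whether that would ever reach the unbound peak. That it can, for a few milliseconds under feedback, is an empirical feature of these recordings with no established cause. It would show up as load persisting through an apparent gap.

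Each such gap shortens a lifetime and can put the 4 ms baseline inside the continuing attachment. Extra false detachments matter most where the true rate is slow, so they would tend to flatten the load dependence. The pieces need rejoining before the cutoff removes any.

I would add a merging pass to address that risk. Join events when the gap is shorter than 16 ms and motor-bead force fails to return to baseline, then filter, measure from the final detachment and fit as planned. Overlay the merged events on the force trace to confirm that load persists across the removed gaps.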